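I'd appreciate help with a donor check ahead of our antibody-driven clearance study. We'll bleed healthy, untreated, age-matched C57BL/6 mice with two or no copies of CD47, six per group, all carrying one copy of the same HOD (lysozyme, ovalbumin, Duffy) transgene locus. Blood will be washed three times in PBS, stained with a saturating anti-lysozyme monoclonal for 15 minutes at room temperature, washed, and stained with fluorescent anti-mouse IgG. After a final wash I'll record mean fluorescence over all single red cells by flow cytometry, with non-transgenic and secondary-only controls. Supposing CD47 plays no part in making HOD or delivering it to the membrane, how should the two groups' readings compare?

With the same transgene locus at the same dose and a saturating primary, fluorescence should track surface HOD per cell. The question is whether losing CD47 changes the cells you measure by some other route.

One possibility is cell age. If knockouts turned over red cells faster, they would have more reticulocytes, which might carry more antigen and raise the mean. However, the rapid clearance of CD47-null cells occurs when they are transfused into CD47-positive recipients. In their own healthy C57BL/6 hosts, macrophages tolerate them and red cell indices are close to normal. Reticulocytes are normally only a few percent of cells. As a rough illustration, a rise from 3% to 6%, with each carrying twice the antigen, would lift the mean by only about 3%. A 20% shift would take roughly a quarter of the cells being reticulocytes, implying marked haemolysis that is implausible in these donors.

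You might also wonder whether antibody-coated knockout cells would be preferentially lost or stripped of antigen. That clearance depends on phagocytes and suitable conditions, and a brief room-temperature stain of washed blood gives it almost no opportunity.

I would expect the two groups to give essentially the same mean fluorescence, within ordinary mouse-to-mouse variation and well above both negative controls. Your check is suitable as planned, and that result would support treating the donors as matched for surface antigen going into the clearance study.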